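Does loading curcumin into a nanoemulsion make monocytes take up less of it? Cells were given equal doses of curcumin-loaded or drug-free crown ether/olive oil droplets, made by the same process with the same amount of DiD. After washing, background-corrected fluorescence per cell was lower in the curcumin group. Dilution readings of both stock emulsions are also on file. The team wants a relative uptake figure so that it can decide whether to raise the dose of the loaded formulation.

A cell's signal arises as the product of the amount of emulsion it holds, U, and that emulsion's brightness, b. Dividing the loaded group's signal by the control's gives

S = [U(loaded)/U(control)] × [b(loaded)/b(control)].

Reading S as uptake assumes that the second factor is 1. Here it is probably smaller, because curcumin dims DiD in shared droplets even though it absorbs some 200 nm away. Raising the dose could mean compensating for an uptake deficit that does not exist.

The stocks supply the missing factor. At each matching dilution, read at the same gain, compute R = (loaded − blank)/(control − blank). Straight dilution curves do not show that R is 1, since water leaves drug and dye together. If R is steady across dilutions, then

relative uptake = S/R.

When S equals R, dimming alone can explain the gap. Treat this estimate as provisional, because brightness may change inside cells. Before altering the dose, repeat with DiR, which curcumin seems to spare. Support for that is limited, so verify its R with matched emulsions first.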